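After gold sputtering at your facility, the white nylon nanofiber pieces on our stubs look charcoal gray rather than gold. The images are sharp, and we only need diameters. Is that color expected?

Yes, charcoal gray is normal for a thin gold coating on a nanofiber mat. With sharp images, you can go ahead and measure without recoating.

Gold only looks yellow and shiny when it forms a fairly thick, continuous film on a smooth surface. A typical SEM coating is about 5 to 10 nm thick, and on fibers it forms tiny grains that absorb visible light quite differently from bulk gold. The mat also bounces light from fiber to fiber. That scattering made the bare nylon white, but after coating, each bounce loses some light, so the mat looks dark. A smooth surface coated in the same run can look quite different.

For the diameters, a few things matter more than the color:

1. The coating makes the fibers slightly wider, by up to about twice its thickness. A 10 nm coat could add up to 20 nm, which is 4% of a 500 nm fiber but 20% of a 100 nm one. Report the nominal thickness rather than automatically subtracting it, since fiber sides usually receive less than a flat surface.
2. Samples you want to compare should have the same coating settings and magnification, so any bias is similar. Aim for at least 10 pixels across the thinnest fibers, and preferably 20.
3. About 100 fibers from five or more well separated fields usually give a useful mean and standard deviation. In ImageJ, set the scale from the scale bar and measure perpendicular to each fiber. Drawing a line across the image and measuring every distinct fiber it crosses keeps you from favoring the prominent ones.

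More gold is only worth adding if a later sample shows charging, such as bright streaks, flaring patches or a drifting image. Even then, first try bridging the top edge of the mat to the stub with carbon tape and dropping to 3 to 5 kV, since neither thickens the fibers.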